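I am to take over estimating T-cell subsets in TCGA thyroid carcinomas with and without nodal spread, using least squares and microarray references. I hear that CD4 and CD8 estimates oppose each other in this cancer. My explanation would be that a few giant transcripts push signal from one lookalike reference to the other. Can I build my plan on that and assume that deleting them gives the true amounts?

My explanation is the likely one, since squared error magnifies big misses, but it remains an assumption. It justifies a refit without promising true amounts, because deletion has no established accuracy benefit.

I need Pearson's r across tumors first. While it stays at or under -0.3, I'll take each tumor's highest surviving signature gene, drop that set from all tumors and references, and rerun. I can't cite the last r as confirmation when my own rule selected it. I'll proceed, verify that subset markers remain, and require staining for any subset-specific claim about nodal spread.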